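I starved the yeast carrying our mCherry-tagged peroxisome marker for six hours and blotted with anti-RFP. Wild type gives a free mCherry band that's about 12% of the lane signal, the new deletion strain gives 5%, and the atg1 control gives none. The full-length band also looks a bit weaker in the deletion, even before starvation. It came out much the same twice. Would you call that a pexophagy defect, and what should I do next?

Yes, I'd provisionally call it a partial pexophagy defect. The atg1 control shows that processing depends on autophagy, and measuring free mCherry as a fraction of the lane largely corrects for the weaker full-length band. Report the 12% and 5% as shares of signal for comparing strains, since blots can under-detect free mCherry and actual processing may be much higher in both. You don't yet know whether the defect is specific to peroxisomes.

Next, run three independent cultures per strain at 0, 3, 6 and 24 hours, including the deletion with the gene restored. Catching up by 24 hours would indicate a delay, while rescue ties the effect to your gene. If this is S. cerevisiae, growth in oleate before switching to glucose medium without nitrogen usually strengthens the signal. Load equal OD units and keep exposures unsaturated, since that 5% band is sensitive to background subtraction.

Alongside, test GFP-Atg8 or Pgk1-GFP processing. Normal processing supports a selective defect, whereas a similar drop points to general autophagy or vacuolar proteolysis.

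The weaker starting band could mean fewer peroxisomes or poor marker targeting, either of which could reduce processing indirectly. Check it against a total protein stain and image unstarved cells. Normal puncta are reassuring, but fewer puncta or diffuse fluorescence suggest a biogenesis problem, which I'd check with a second marker such as Pex14-GFP. Do the imaging first, as it only takes an afternoon.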